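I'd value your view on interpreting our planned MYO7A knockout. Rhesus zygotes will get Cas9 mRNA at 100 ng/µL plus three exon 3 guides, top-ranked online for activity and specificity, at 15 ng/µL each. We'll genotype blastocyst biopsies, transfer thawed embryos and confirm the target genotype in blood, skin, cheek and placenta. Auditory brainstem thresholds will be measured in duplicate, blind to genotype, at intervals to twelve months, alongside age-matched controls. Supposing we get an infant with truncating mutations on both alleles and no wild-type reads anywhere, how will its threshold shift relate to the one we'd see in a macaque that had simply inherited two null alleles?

My first thought is whether Cas9 could cut elsewhere and add a hearing defect of its own. Three guides give three sets of possible sites, but they were chosen for specificity, and injected mRNA is short-lived. A stray edit would have to disrupt a hearing gene, usually on both alleles, in much of the cochlea. That is unlikely, and it could add little to the near-total deafness expected from MYO7A loss.

Next I wonder whether some function could survive. Founders can be mosaic, and the cochlea isn't sampled. But rescue would need a substantial population of functional hair cells, which is hard to reconcile with no wild-type reads in four tissues from different lineages. Exon skipping or translation restarting downstream could also soften an early truncation, but comparably early truncations in people cause Usher syndrome type 1B, so I wouldn't expect useful rescue.

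I therefore expect essentially the same threshold shift as in a macaque with two inherited null alleles. That means severe to profound bilateral loss from the first test, persisting through twelve months. Responses will probably be absent at your maximum stimulus level, in which case I'd report the shift relative to controls as a lower bound.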